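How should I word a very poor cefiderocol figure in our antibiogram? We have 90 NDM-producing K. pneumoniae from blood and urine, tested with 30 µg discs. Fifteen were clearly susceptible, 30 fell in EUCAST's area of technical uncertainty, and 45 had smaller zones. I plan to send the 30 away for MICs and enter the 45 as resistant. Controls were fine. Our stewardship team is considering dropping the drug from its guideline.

Get MICs on the 45 as well before anyone changes the guideline. With NDM Klebsiella, zones below the uncertain range can also be falsely resistant, possibly most of them, even when controls pass. Near-breakpoint MICs, disc brand and agar iron probably all contribute.

Test all 75 by broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated kit checked against EUCAST's warnings. Inoculate 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. Read the first well showing a button under 1 mm or faint haze, unless the kit specifies otherwise. Susceptible means ≤2 mg/L, subject to your current table.

Your rate is (15 + the number susceptible by MIC) ÷ 90, with the method stated. Until then, those 75 are pending.

Don't borrow a correction factor, because the evidence is limited and some resistance will be real. Compare your own zones with the MICs, and ask a reference laboratory to check some disagreements. With so many needing confirmation, I would use microdilution first next year.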